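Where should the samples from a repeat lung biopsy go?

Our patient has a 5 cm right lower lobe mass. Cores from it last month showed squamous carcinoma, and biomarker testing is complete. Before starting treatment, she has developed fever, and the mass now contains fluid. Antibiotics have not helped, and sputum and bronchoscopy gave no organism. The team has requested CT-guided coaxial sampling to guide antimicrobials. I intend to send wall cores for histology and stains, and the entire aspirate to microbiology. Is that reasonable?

Yes, send the entire aspirate to microbiology.

The time to hold some back is when a lesion might be cancer and the biopsy has to settle that. Cores sometimes miss tumor, and a formalin-fixed cell block of the aspirate can catch cancers they overlook. It can also provide material for immunohistochemistry when tissue is scarce. But this same mass already has a tissue diagnosis and finished biomarkers. Finding carcinoma cells again would change nothing, while any fluid placed in formalin would be lost to culture.

I would proceed as follows.

1. Ask microbiology which containers and minimum volumes they need, and tell them which antibiotics she has received.
2. Position the introducer and take two or three wall cores if it is safe. Fix the histology tissue in 10% formalin and request organism stains, which can show infections that do not grow. Keeping one core fresh for culture is also reasonable.
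3. With the gun removed, fit a 10 mL syringe onto the introducer. Confirm on CT that the tip lies in the fluid, and aspirate before coming out, provided she is stable.
4. Keep all the fluid sterile and unfixed. Request a Gram stain and aerobic and anaerobic cultures. Inoculate a mycobacterial/fungal bottle if the laboratory accepts it, and set aside a portion for tuberculosis PCR if that disease is plausible. Deliver everything promptly.
5. Monitor her for pneumothorax, hemoptysis and signs of pleural infection under your usual protocol.
6. Interpret stains, cultures and any PCR together. Needle samples miss a substantial share of infections, especially after antibiotics, so negative results alone should not end treatment.

If the new cores show only inflammation or necrosis, last month's cancer diagnosis still stands. Your plan puts the material toward the question that remains open.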